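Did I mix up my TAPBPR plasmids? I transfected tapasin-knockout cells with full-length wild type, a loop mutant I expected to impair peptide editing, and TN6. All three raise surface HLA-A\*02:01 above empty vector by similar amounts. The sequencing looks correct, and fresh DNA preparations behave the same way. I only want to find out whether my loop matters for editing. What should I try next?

Best answer: Your plasmids are probably fine. TN6 has lost binding to mature, folded MHC-I, but TAPBPR with its own membrane anchor and tail stays mostly in the ER and Golgi. It meets partly folded molecules there and appears to recognize them more permissively. That explanation is inferred, but rescue by overexpressed TN6 is expected, so your loop mutant could be defective and still look normal.

Fuse each of your three luminal domains to the HLA-G transmembrane domain, replacing the native anchor and tail. These proteins can travel to the cell surface, and their rescue depends on engaging folded MHC-I. Transfect them alongside your originals and empty vector, then calculate (mutant − vector)/(wild type − vector), using the wild type with the matching anchor.

Look at the TN6 fusion first. It should fall to about zero, and if it doesn't, you cannot read the assay as editing. If your loop fusion also falls, check its total and surface expression, then confirm the defect by measuring peptide exchange with the purified ectodomain.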